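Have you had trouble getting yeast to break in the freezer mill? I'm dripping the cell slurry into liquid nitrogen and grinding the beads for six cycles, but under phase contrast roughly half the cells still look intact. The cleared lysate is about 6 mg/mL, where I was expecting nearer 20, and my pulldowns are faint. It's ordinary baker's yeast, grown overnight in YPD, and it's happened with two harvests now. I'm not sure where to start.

Yeast is tough, and half the cells surviving usually means the grinding is too gentle for the load. I'd first fill the vial no more than about a third with small beads, precool for 10 to 15 minutes, and run 10 to 12 cycles of 2 minutes at about 10 impacts per second, with 2 minutes of cooling between. You should hear the impactor striking sharply. A muffled sound suggests that it is jammed or the vial is overfilled.

The next suspect is the culture. Overnight YPD cultures have usually passed log phase and developed tougher walls, which would explain both harvests. Dilute in the morning and collect at an OD600 of about 0.8 to 1.5, growing more volume to compensate.

Dilution could also contribute, since going from half to complete breakage would only bring you to about 12 mg/mL. Drain the pellet well and resuspend in just a quarter to half a millilitre of buffer per gram before dripping. Afterwards, thaw the powder into roughly one volume of cold lysis buffer with protease inhibitors, and mix for 15 to 30 minutes before clearing.

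To separate these in one run, take a pinch of powder after 6, 9 and 12 cycles, using a chilled spatula, and check each under phase contrast. Count dark ghosts as broken, because they keep their outline, and aim for 80 to 90% breakage. If breakage keeps climbing, you needed more grinding. If it stalls, reduce the load and use younger cells. If it is good but protein stays low, look at buffer volume and run the pellet beside the supernatant on a gel. Blot for your bait too, as it may be pelleting during clearing.

If breakage still stalls, compare 8, 10, 12 and 15 impacts per second on equal loads before adding cycles. A magnetically driven mill can grind best below its top rate, possibly because the field reverses before the impactor finishes its stroke. Yeast may not behave this way, so let the cell counts decide.

Should the mill still disappoint, use 0.5 mm glass or zirconia beads for six to eight 30 second bursts, with a minute or two on ice between. That is reliable for yeast, though harder on fragile complexes.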